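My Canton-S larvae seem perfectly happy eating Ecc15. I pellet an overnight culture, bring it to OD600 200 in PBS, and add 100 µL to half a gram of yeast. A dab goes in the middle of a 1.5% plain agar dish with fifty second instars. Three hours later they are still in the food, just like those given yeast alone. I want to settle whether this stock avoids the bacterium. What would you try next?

Put your mixture on LB agar and let it stand for 30 minutes at room temperature before adding larvae. The plate helps create the stimulus. Cells from an overnight culture seem to need fresh nutrients before they repel larvae, and yeast paste does not suffice, so plain agar can abolish the behavior.

Run your current dishes alongside, include clean yeast on LB, and count in darkness for 2.5 hours. With live Ecc15 on LB, expect departures within minutes and most larvae out by the end. Judge your stock only after that comparison.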